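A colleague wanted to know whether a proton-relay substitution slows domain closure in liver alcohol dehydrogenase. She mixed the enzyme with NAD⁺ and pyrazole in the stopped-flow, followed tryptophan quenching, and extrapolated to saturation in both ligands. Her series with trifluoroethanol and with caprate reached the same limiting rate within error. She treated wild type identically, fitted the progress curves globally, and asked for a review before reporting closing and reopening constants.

The analysis can go ahead. This assay misleads when a mutation slows a first-order step after the trapping ligand binds, such as pyrazole deprotonation, because extra ligand cannot hurry that step. The plateau then depends on which trap is used. Here, a trap that forms an adduct, one that only loses a proton, and one that is already ionized all give the same rate. That is what a shared step before trapping predicts. Her pyrazole assay is adequate, and she should report the constants along with the model used to fit them.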